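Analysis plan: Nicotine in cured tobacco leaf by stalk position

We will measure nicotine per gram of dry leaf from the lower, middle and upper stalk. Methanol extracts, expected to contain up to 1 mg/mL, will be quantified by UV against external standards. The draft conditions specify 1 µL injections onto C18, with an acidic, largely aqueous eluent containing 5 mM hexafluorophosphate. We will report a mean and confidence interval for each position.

We will raise the ammonium hexafluorophosphate to 20 mM in the aqueous component, running at 25 °C with 5% acetonitrile and 0.1% formic acid throughout. At the drafted 5 mM, a 1 µL injection of 1 mg/mL nicotine in methanol yields malformed, irreproducible peaks, despite being a minute fraction of the column volume. The higher concentration gives good shape and a retention factor around 6, and lets the extracts stay in methanol.

Before analysing leaf, we will superimpose replicate 1 µL injections of the top methanolic standard and assess shape and area. We will then repeat this with an identical load in mobile phase.

If both series are stable and well shaped, analysis will begin. If only the latter is, mobile phase will become the diluent, with more salt or a smaller injection as the fallback if that is impractical. Failure of both would implicate more than the solvent, though we would try those same two adjustments first. Every modification will trigger a new check, and stalk positions will be compared only under conditions that pass.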